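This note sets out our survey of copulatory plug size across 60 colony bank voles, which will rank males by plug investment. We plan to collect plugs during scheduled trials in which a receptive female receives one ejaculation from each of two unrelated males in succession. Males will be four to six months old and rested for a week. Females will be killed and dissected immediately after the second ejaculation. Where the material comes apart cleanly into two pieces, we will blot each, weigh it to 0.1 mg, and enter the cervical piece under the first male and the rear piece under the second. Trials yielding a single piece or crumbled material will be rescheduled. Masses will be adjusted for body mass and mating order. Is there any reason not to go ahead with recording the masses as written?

Suppose we have two clean pieces on the balance. We would get that if the plugs stacked in mating order, but what else would produce it?

Male rodents commonly loosen or remove an earlier plug during the intromissions before ejaculation. Our second male could therefore clear the first plug and leave his own against the cervix. If that plug separated at a weak point during dissection, we would credit part of it to his rival. He might also remove only part of the first plug, leaving the labels correct but making the first male's mass depend on his successor's behavior.

Does anything in the plan exclude this? Immediate dissection limits later loss, but displacement would already have happened. A clean break shows where the material is weak without showing who made it. Standard age and rest reduce variation in reserves, and adjusting for order removes an average effect, but neither can restore lost material or correct its ownership.

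Rescheduling could also hide real differences. If the biggest investors tend to displace or fuse with earlier plugs, we would preferentially discard their trials.

Could genotyping rescue the assignment? Only partly, since sperm can move between pieces, while most of the mass is gland secretion. Even correct attribution would not tell us how much had fallen out. Ranking plug investment does not require a second male, so we can remove the ambiguity altogether.

We should not record the masses under individual males as written. I am confident that position alone cannot establish ownership, though I cannot say how often it would mislead us in these voles. Let's use one male and one ejaculation per female, dissect immediately, and weigh all the plug material whatever its shape. I expect a more trustworthy ranking, provided we repeat trials for each male after equal rest to confirm that the differences are consistent.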